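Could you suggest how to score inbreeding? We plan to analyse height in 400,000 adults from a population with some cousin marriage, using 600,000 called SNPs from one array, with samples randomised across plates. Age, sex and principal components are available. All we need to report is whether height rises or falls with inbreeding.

Batch effects are the usual fear, but randomised plates take care of that.

The convenient scores measure what matters only indirectly, and random error in a predictor flattens its slope. F_UNI can suffer in this way, probably because it counts chance homozygosity at common SNPs while the responsible variants are mostly rare. Labs disagree about this, so anyone quoting an effect size should check it against F_ROH, the fraction of the genome in homozygous runs over 1.5 Mb.

To mislead you, though, the flattening would have to spoil a magnitude or hide a marginal signal. You want only a direction, and your cohort should give ample power. A negative slope that has been halved is still negative.

So use F_UNI. Calculate it with PLINK's `--ibc`, regress height on it with age, sex and ten principal components, and report the sign.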